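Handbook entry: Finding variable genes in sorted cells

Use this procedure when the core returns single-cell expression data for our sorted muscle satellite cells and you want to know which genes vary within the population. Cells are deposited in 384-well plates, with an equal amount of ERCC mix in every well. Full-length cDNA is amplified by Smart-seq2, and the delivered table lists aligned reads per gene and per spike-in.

Fitting noise to spike-ins can mislead in droplet UMI data. There, endogenous technical noise can be almost Poisson after allowing for depth, while ERCCs may be much noisier, although laboratories' findings differ. Our tables contain plate-based read counts without UMIs. One captured molecule yields many reads, and amplification is uneven, so technical variance really does exceed Poisson. Use the usual fitted curve.

1. Remove wells with few reads, few detected genes or an extreme ERCC share. Empty wells and damaged cells would otherwise distort the variances.
2. Calculate size factors separately for endogenous genes and spike-ins, and divide each set of counts by its own factors. Cellular RNA content varies between wells, whereas the spike-in dose is fixed.
3. Calculate the mean, μ, and the squared coefficient of variation, CV² = variance/μ², for every gene and spike-in. Work within each plate so that plate differences do not count as heterogeneity.
4. Fit CV² = a/μ + φ to the reliably detected spike-ins, using a gamma regression with an identity link. Leave both coefficients free, because amplification increases noise by an amount that must be estimated.
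5. Plot the curve over both sets of points. The ERCCs should follow it and span the expression range of interest. They are imperfect mimics of cellular RNA, so investigate if most genes fall well below the curve. Wells of diluted bulk RNA provide a direct check.
6. Divide each gene's CV² by the fitted value at its mean, and rank by that ratio. This prevents weak genes from leading the list simply because they are poorly measured.
7. Keep genes with a substantial excess on several plates, and inspect their counts. A single unusual well can produce a high score.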